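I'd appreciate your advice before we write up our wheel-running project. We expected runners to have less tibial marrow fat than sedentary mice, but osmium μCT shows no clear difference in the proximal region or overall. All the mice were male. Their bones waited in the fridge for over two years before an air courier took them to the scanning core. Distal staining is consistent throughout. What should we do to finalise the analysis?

First establish that the marrow stayed inside. Proximal ruptures can drain fat and erase a real difference without altering distal staining. Long storage and flying are suspected, though unproven, causes.

Have a blinded colleague classify every tibia from its raw cross-sections, looking for a breached wall with marrow loss. Compare breached and intact bones region by region within each activity group. Then retest proximal and total fat using intact bones only. If a group has none, those values are lower bounds, and you cannot conclude that running had no effect.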